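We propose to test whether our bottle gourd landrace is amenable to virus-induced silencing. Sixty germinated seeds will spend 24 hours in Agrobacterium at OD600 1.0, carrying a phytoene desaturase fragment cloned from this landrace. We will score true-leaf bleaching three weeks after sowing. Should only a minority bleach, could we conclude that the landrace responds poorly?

Sequence mismatch would be the usual objection, but your fragment comes from the landrace itself. My concern is that the verdict rests on one heavy treatment. Many processes yield most at moderate intensity, because further forcing brings harms that outgrow the gains. A thick water-attracting coating on an implant, for instance, can cause more scarring than none, probably through roughness, while a very thin one prevents it.

Here the heavy treatment is a full day among dense bacteria. It would understate the response, and you might discard a good rootstock.

Bottle gourd soaks peak near OD600 0.4, and at 1.0 you should expect most seedlings to stay green anyway. The evidence is limited and the reason unproven. Please soak replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, with matching empty-vector controls and no vacuum or surfactant, and judge the landrace at its best density.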